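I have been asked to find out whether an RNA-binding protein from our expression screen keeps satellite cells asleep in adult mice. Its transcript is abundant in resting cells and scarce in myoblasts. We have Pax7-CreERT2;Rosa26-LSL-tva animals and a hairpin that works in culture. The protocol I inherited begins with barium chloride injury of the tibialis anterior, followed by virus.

Injury would wake the very cells I need resting, so I will skip it. RCAS prefers dividing cells, but repeated intravenous doses can label enough in intact muscle. Starting three days after tamoxifen, I will give concentrated mCherry-shRNA RCAS by tail vein on three consecutive days, then harvest three weeks later. Labeled single cells in scrambled controls should be over 95% Pax7+ and under 5% MyoD+. More MyoD and more labeled fibers per labeled single cell would indicate lost quiescence. Labs report mixed success, so I will pilot the labeling first.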